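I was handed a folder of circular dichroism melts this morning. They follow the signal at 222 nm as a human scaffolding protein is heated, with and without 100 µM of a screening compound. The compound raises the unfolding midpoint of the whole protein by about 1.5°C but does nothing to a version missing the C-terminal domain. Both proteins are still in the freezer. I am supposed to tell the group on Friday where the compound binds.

Ordinarily I would name the deleted domain, but a sticky surface there could produce this pattern even with a detergent. Watching unfolding by circular dichroism does not remove that ambiguity.

So I need to melt both constructs with vehicle, compound, a known ligand, and 100 µM CHAPS, in replicate and with identical buffer and DMSO. I will subtract each construct's vehicle midpoint from its other midpoints. If CHAPS mimics the compound, these melts cannot locate a site. Labs have had mixed results, and detergents can push melting temperatures either way, so I must measure the sign and size for our protein.

I also need separate evidence that binding saturates. I will book surface plasmon resonance, run twofold dilutions from about 200 µM if solubility allows, and include the known ligand. A single site should plateau no higher than the immobilized protein response times the compound-to-protein molecular weight ratio.

I will name the domain only if that holds and the constructs agree. Until then, my Friday slide will say "domain-dependent interaction."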